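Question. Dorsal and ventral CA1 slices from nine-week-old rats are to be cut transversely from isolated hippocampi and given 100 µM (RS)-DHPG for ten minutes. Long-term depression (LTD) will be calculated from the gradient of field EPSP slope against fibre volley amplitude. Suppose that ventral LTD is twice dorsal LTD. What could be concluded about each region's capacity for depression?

Model answer. Unequal fibre recruitment is the usual objection, but expressing responses against the fibre volley deals with it. The harder problem is that two ceilings are being compared through one point on each curve. Below saturation, a preparation can respond more because it is more sensitive, because it has greater capacity, or both.

In adult rat CA1, for reasons still unknown, 100 µM gives only about half-maximal LTD. The EC50 is near 120 µM dorsally and 70 µM ventrally, so ventral slices are further up their own curve. The result would establish greater ventral LTD at this concentration, but reading it as a twofold difference in capacity would exaggerate the gap.

To compare capacities, expose separate slices from each region to vehicle, 10, 30, 100, 300 and 1,000 µM. Dorsal tissue needs about 1 mM to approach its limit, so add 3 mM there. Fit Hill curves with free slopes, require the top two concentrations to agree, and compare maxima and EC50 values separately with extra sum-of-squares F tests.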